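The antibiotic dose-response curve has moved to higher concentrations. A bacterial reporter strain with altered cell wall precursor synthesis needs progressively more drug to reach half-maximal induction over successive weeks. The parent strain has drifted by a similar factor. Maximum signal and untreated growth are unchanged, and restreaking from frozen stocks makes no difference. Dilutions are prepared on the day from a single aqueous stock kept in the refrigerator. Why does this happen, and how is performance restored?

The antibiotic stock is most likely degrading in the refrigerator. As it loses potency, each dilution contains less active drug than calculated, so both strains appear to need more while still reaching the same maximum. Their parallel drift, unaffected by restreaking, argues against acquired resistance. Beta-lactams are particularly prone to hydrolysis in water.

Make a fresh stock from powder, correcting for its stated potency, and run old and new stocks side by side on both strains, using twofold dilutions and the same medium and inoculum. If the fresh stock restores the original half-maximal concentration, discard the old one.

From then on, freeze single-use aliquots at -80 °C, protected from light, and discard leftovers after thawing. Very unstable drugs, such as imipenem, are best dissolved on the day. Keep the powder dry, and let the bottle reach room temperature before opening it.

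If the fresh stock is also weak, try a new lot of powder, then check medium pH, medium batch and inoculum density.

Tracking the parent's half-maximal concentration in every run will reveal future drift early. Comparisons between strains tested on the same day are probably still sound, but absolute concentrations from the affected weeks should be measured again.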